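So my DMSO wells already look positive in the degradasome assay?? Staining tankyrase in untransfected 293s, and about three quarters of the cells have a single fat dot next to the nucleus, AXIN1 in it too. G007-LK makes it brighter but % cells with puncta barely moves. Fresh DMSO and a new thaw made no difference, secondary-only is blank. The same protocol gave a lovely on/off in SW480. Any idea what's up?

That dot is most likely the adenoviral E1B-55K body. 293 cells were transformed with adenovirus 5 DNA, and their E1B-55K gathers endogenous tankyrase, AXIN1, APC and DVL2 into typically one large aggregate beside the nucleus. G007-LK stabilizes tankyrase and AXIN1, which brightens the existing dot without adding many positive cells. SW480 has no E1B, hence your clean on/off.

Not every 293 culture shows an obvious dot, and position alone doesn't identify it, so check yours. Co-stain DMSO and G007-LK wells for tankyrase and E1B-55K (2A6 is the usual mouse monoclonal, so pair it with a rabbit antibody). If you don't have it, p53 is a good stand-in. Overlap or an E1B-55K shell in the DMSO wells would largely settle it. To confirm, two independent E1B-55K siRNAs should disperse most dots by 72 hours.

If the dot lacks E1B-55K, the next candidate is a centrosomal pool, since both proteins can collect there. Stain γ-tubulin or pericentrin and take z-stacks, because the E1B body often sits right beside the centrosome. Golgi-associated tankyrase is less likely and should look more like a ribbon, overlapping GM130. You can mask either pool using its marker. If nothing matches, check specificity by knocking down TNKS1 and TNKS2 together.

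If it is E1B, I'd keep the assay in SW480, or pilot RPE-1 or U2OS if you need wild-type APC, allowing for subtler puncta. Try 1 µM G007-LK for 6 and 24 hours against matched DMSO. Switching to 293T or Flp-In 293 is unlikely to help, as they carry E1B too.

If you have to stay in 293s, drop percent positive as the readout. Mask the body in 3D using the E1B channel, filling its hollow center, and score it separately. Then measure the number and integrated intensity of the remaining puncta per cell. Set exposure for those small puncta, since settings chosen for the big dot can hide them. Masking doesn't free the trapped protein, so confirm key results in a line without E1B. Run a tankyrase and AXIN1 western alongside, as a rise confirms that the drug is working and gives you a fallback readout. Lyse directly in SDS buffer so that aggregated protein isn't lost in the pellet.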